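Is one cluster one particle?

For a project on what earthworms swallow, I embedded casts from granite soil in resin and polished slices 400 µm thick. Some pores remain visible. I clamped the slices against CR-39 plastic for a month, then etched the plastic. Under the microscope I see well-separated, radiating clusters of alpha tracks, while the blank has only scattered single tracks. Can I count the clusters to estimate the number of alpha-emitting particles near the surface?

You can count each distinct cluster as one detectable particle or unresolved aggregate, then divide by the area surveyed.

Pores create false hotspots in high-voltage gas detectors, mainly when sections exceed about 100 µm. With that equipment, you would check whether each signal stayed constant or rose for hours and flattened. Your CR-39 records physical damage from alpha particles with no applied voltage, so pores cannot generate those clusters electrically. Proceed with your ordinary count, using a consistent minimum number of tracks, and give the exposure time.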